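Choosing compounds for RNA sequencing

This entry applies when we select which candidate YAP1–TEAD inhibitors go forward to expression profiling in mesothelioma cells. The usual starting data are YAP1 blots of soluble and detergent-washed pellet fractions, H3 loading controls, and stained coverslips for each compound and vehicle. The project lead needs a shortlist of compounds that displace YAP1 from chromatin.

1. Compare vehicle blots with coverslips before ranking. Routine fractionation serves for localization when they agree. Soluble YAP1 despite nuclear staining suggests washout, which can mask displacement while H3 looks normal.
2. For the chromatin ranking, treat rinsed, intact cells with fresh 1 mM DSP crosslinker in PBS for 30 minutes at room temperature. This secures complexes before extraction.
3. Quench with 30 mM Tris pH 8.0 for 15 minutes to consume leftover reagent, then rinse.
4. Lyse without reductant in detergent buffer containing 6 M guanidine hydrochloride, RNase and protease inhibitors. Actin and most background dissolve, leaving linked YAP1.
5. Spin cold at 15,000 × g for 10 minutes. Rinse five times with PBS to remove guanidine.
6. Sonicate in LDS buffer with DTT and heat at 70°C for 10 minutes to break the links. Blot equal cell equivalents.
7. Include no-DSP and actin controls, because results differ between laboratories for unknown reasons.
8. Shortlist only clear, repeatable decreases, since the assay is mainly qualitative. Confirm chromatin association by nuclease release before reduction.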